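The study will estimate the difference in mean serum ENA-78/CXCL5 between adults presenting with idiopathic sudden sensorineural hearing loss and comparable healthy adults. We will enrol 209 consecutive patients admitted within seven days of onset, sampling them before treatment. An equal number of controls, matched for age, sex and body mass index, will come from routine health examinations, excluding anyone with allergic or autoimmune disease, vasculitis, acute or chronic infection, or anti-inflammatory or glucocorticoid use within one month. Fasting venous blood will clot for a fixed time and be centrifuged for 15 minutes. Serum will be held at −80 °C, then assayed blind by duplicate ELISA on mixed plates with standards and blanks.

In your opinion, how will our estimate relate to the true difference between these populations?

My first thought is that inflammation among controls could raise their CXCL5 and distort the gap. But you exclude allergy, autoimmunity, vasculitis, infection and recent anti-inflammatory treatment. Long-resolved illness should leave little trace in this chemokine, and undetected disease would have to be common or extreme to matter. As a rough illustration, a 50% elevation in 5% of controls would shift their mean by only 2.5%. Consecutive patients may include some people with those conditions, which would limit attributing the difference to hearing loss itself, but they belong to the presenting population you want to describe.

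I also think about platelets, which release CXCL5 during clotting. Unequal clotting times could create a false difference, but yours are fixed, and platelet release is part of the serum concentration being estimated. Pretreatment fasting samples, common storage and mixed plates leave little room for other systematic differences.

I therefore expect your estimate to be close to the true difference in mean serum CXCL5 between these populations, without material bias in either direction. With 209 per group, its 95% margin of error should be roughly 0.2 of the between-person standard deviation.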